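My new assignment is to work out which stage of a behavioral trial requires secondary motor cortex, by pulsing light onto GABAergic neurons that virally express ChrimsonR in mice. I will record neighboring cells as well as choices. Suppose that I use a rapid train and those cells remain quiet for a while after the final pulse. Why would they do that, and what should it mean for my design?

That is how this cortex behaves: inhibition from fast trains outlasts the illumination. The reason is unsettled. The circuit might be slow to recover, or the opsin might keep the GABAergic cells firing well beyond each pulse, but neither idea has been tested. Comparing firing after the train with no-light firing would show me the lingering without deciding between them.

I can act without knowing which it is. The danger is that suppression runs into the next stage and I attribute that stage's deficit to the one I lit. The extra speed also buys me nothing, since 10 Hz fully silences local cells in awake Vgat-IRES-Cre mice with high-titer virus and 200 µm fibers.

I will use that preparation, allow two months or more for expression, and give each region the lowest rate that silences it completely. That means 20 Hz if I add the lateral superior colliculus. For cortex, I am going with 10 Hz, 2 ms pulses, and 2 mW of 635 nm light at the patch cable tip.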